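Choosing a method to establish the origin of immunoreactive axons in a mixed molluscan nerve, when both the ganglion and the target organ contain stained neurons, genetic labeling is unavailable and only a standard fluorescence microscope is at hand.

I would combine nerve backfilling with immunostaining, then confirm the source with a ligature. Backfilling identifies which stained somata have axons in the nerve, and both methods suit a standard fluorescence microscope.

Cut the nerve and fill toward the ganglion and the organ separately. Seal the stump in a Vaseline well, dip it in distilled water for 30 seconds, then apply 5% Neurobiotin for 24 to 48 hours at 4 to 14 °C. Fix in 4% paraformaldehyde and use fluorescent streptavidin with a contrasting secondary antibody. Check bleed-through with single labels, and section thick tissue at 15 to 20 µm so that overlapping cells don't look double labeled.

In other animals, tie two ligatures 2 to 3 mm apart in vivo. For Aplysia at about 15 °C, wait three days before fixing, since disconnected axons take time to lose staining. Other species need their own time course. Compare each side with an untied nerve.

- Fading on the organ side indicates mostly central somata.
- Fading on the ganglion side indicates mostly peripheral somata.
- Buildup points to somata on that side, but may not appear. Strong buildup on both sides suggests both sources, although retrograde transport can contribute.

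If the nerve is too long to fill, rely on the ligature, or transect it in vivo and see which stump loses staining. If nothing fades, extend to three to six weeks, since some severed molluscan axons survive well. For a large identified neuron, intracellular dye injection is more direct. Whenever you backfill, test the well with Fast Green first, because leaks label unrelated cells.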